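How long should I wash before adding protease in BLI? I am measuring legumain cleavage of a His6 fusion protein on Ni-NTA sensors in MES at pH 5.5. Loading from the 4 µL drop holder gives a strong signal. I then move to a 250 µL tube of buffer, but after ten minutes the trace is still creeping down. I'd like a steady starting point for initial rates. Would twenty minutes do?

Sixty seconds in the tube is enough, followed by a change of vessel. Once excess protein has gone, what you are watching is bound substrate leaching, because His tags hold poorly at this pH. Waiting just empties the sensor, and adding legumain there would mix leaching with proteolysis.

After that minute, switch to 4 µL of fresh buffer in the drop holder for 30 seconds. You will see a transfer shift, and then the line should go flat. The usual explanation, not directly tested, is that protein released into such a tiny volume binds again. Now replace the drop with 4 µL of legumain in matching buffer, still shaking at 2200 rpm. The severed portion cannot rebind through a tag, so cleavage still lowers the signal.

Your rate is −Δsignal/Δtime from approximately 2 to 10 seconds, shortened if it curves, minus any slope in a drop control.

Flatness isn't established for every buffer, so try buffer alone and fully inhibited legumain first. Leave out EDTA, and keep each drop under about five minutes.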